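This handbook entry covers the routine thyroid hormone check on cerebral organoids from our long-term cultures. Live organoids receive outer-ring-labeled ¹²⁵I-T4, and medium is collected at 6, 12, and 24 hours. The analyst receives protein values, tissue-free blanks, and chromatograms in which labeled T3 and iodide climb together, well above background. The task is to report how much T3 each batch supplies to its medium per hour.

These peaks arise when cells deiodinate T4 and release the products. Young, precursor-rich organoids can release no detectable T3 despite active D2 and then need sonicating, but here T3 plainly gets out.

1. Use the medium traces, because they capture the release being requested.
2. Subtract the blanks to remove tracer background.
3. Fit the T3 fraction against hours over the linear range, since a plateau understates the rate.
4. Report 2 × slope × total pmol T4 ÷ mg protein, doubling because half the label leaves as iodide.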